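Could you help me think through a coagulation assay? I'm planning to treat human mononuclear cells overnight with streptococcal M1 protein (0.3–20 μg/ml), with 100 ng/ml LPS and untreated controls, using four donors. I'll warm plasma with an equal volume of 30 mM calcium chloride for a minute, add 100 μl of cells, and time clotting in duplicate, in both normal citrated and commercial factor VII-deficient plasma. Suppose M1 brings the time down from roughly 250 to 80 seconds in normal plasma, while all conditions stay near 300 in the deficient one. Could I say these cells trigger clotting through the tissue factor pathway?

The useful question is whether anything besides tissue factor could shorten clotting only when factor VII is present. I'd look first at the calcium and the cuvette. Recalcifying before adding cells lets surface-driven contact activation get a head start, but one minute is short against your baseline, and every sample gets it. Assuming 100 μl each of plasma and calcium, you finish at 10 mM added calcium, enough to overcome the citrate. Neither step explains a threefold shortening specific to treated cells.

Next is what arrives with the cells. Overnight culture and harvesting can expose phosphatidylserine, and carried-over M1 can bind fibrinogen and kininogen. Culture plastic can also activate monocytes, though your untreated cells cover that. Extra phospholipid, contact activation or a direct effect on fibrin formation would still work without factor VII. If any of these drove the fall to 80 seconds, you would see substantial shortening in the deficient plasma too, and you see essentially none.

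Finally, commercial deficient plasma differs in donors and processing, so it might just be unresponsive. It would have to be badly defective to hide an effect this large, yet it clots at about 300 seconds, close to your normal baseline, and such plasmas are made to retain the other factors. Losing the LPS response there is also just what you expect from a known tissue factor inducer.

So yes, that result would support saying that the M1-treated cells trigger clotting through the tissue factor/factor VII pathway. A blocking anti-tissue factor antibody or factor VII add-back would be direct confirmation, but your pathway conclusion is reasonable as it stands. The assay measures activity, so it doesn't separate newly made tissue factor from activation of what was already there.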